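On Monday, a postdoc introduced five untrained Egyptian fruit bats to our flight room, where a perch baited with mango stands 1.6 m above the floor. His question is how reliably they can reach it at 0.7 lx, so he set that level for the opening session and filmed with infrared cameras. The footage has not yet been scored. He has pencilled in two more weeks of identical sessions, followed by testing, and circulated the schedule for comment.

The schedule needs a lit stage at the front. Being nocturnal and able to echolocate does not ensure that these bats will learn a new location at 0.7 lx. They seem to learn places by eye and then use memory when light is scarce, so his fortnight could end with no trained animals.

He should raise the room to about 28 lx, mark the perch position, and let the bats find the mango, with more placed out of reach elsewhere to control for scent. Releases should then come from varied positions, with three-minute rests after landings. Once a bat achieves 80% on two successive days, it moves to 0.7 lx with everything else unchanged. It enters testing only after meeting that standard again, whatever the calendar says. Repeated approaches ending on the perch count as successes, with direct landings recorded separately.

Support for this order comes from few bats, so he should watch individual learning curves. He also cannot describe the result as navigation without vision, since some sight may remain at 0.7 lx.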